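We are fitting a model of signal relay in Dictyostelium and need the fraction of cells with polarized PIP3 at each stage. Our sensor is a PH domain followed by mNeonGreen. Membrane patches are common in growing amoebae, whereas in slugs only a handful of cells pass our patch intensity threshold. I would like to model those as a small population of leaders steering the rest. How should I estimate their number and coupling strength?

Hold off on fitting until you know that the other cells still contain visible sensor. Your design leaves the C-terminus of mNeonGreen free, and such probes can go dark in most slug cells while localizing properly in a few. Your leaders may simply be those few, which would distort both parameters.

Remake the sensor with Achilles in the final position. If the PH domain tolerates an N-terminal tag, also make mNeonGreen-linker-PH. Reversal is known to help only with Lifeact, and other groups' experience of the fading is mixed, so run both beside your original.

Keep the backbone, promoter and exposure identical, and add no unlabeled cells. Measure whole-cell fluorescence above background during growth and at both ends of about ten slugs per sensor. Divide each slug median by its growth median. If the original falls far short of Achilles, discard the existing leader counts.

Once a sensor stays bright, lacks aggregates and agrees with an independent marker, recount polarized cells as a fraction of detectably labeled cells. Fit coupling to those data, adding leaders only if a distinct minority remains.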